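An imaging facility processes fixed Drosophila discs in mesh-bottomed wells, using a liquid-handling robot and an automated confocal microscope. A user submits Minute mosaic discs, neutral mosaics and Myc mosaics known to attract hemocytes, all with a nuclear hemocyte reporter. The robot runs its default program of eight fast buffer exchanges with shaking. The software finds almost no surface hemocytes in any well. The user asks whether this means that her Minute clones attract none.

**1. Does the run support a negative conclusion?**

It does not, because the Myc discs are bare too. The robot probably dislodged recruited hemocytes along with loose ones.

**2. Would bypassing the exchanges give a fairer count?**

It would leave a large, erratic background of casually attached cells. Recruited cells seem to hold tighter, so moderate washing clears controls preferentially. That difference in retention is what the assay detects.

**3. How should the program be set?**

Use a 30-minute, room-temperature fixation in 4% paraformaldehyde. Slow the dispensing and mix gently, since force may matter as much as cycle number. Image neutral and Myc discs after each of zero to five 10-minute cycles in PBS with 0.1% Tween-20, and plot the counts. Save the setting that leaves neutral discs reliably sparse and Myc discs populated, expecting about three or four cycles. The effect has not appeared in every lab, so confirm it on this robot alongside gently rotated tubes. Then run new Minute samples, reporting wash-resistant cells per disc with the cycle number, duration and mixing settings.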